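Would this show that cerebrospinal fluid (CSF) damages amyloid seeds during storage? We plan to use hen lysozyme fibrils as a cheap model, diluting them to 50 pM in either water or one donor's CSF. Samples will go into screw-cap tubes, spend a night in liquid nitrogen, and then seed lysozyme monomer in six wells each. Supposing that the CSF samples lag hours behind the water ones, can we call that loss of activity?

You are treating one arm as a fixed baseline although it undergoes the treatment too. A final gap can't reveal which arm moved, or whether the gap was there from the start.

Both alternatives are real for recombinant alpha-synuclein fibrils. Frozen and thawed in water, they can become markedly faster seeds, especially at low concentrations and more so after five cycles than one, possibly by fragmenting. In CSF they stay much as they were. Separately, CSF alters seeding in its own right, speeding it in one laboratory's assay and inhibiting it in another's. Lysozyme needs its own check, but you could be reporting damage in CSF when the water control has gained activity, or when the fluid merely slows growth.

Give each diluent a freshly diluted, unfrozen comparator from the same concentrate. Better still, run whole dilution series at zero, one and five cycles together, with unseeded controls, in three independent experiments. Storage damage should make frozen CSF samples slower than fresh CSF samples, whereas activation should make frozen water samples faster than fresh water ones. Don't substitute the seeds' own thioflavin T signal, which can fall while activity rises. Finally, spike the same dose into several donors' seed-negative CSF, and consider any lag-derived amounts approximate when comparing donors.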